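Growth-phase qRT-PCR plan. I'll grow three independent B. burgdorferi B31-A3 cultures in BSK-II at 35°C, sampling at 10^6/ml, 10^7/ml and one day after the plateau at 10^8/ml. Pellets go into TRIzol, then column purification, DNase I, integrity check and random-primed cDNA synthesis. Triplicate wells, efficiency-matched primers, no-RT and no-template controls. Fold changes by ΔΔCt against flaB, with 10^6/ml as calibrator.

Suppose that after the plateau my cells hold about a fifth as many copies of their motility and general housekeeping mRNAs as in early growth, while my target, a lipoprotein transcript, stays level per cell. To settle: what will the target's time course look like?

ΔΔCt reports the target relative to flaB, so it tracks copies per cell only if flaB holds steady. Here it won't, because flaB encodes flagellin and is among the motility transcripts falling to a fifth. The target-to-flaB ratio therefore rises fivefold, giving a ΔΔCt of about −2.3. My replicates and controls won't expose this, and switching to recA won't help, since housekeeping messages fall too. I should normalise to counted cells, with an RNA spike-in added at lysis to correct for recovery.

As planned, the target will read 1 at 10^6/ml, stay near 1 at 10^7/ml if flaB hasn't yet dropped, and show a false induction of about fivefold after the plateau.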